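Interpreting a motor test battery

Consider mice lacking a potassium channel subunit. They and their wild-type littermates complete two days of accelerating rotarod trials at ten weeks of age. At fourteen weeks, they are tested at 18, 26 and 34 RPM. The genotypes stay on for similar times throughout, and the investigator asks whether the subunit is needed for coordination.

Most people would first compare genotypes across speeds and, finding nothing, declare coordination normal. Yet a few earlier sessions, even on another protocol, may let mutants learn enough to conceal a deficit at every speed. Matched training is no safeguard, because its benefits can differ between genotypes.

Instead, state the earlier training in the result, and run the fixed speeds on naive fourteen-week-old littermates. Failing that, pair an unfamiliar task, such as rapid rod reversals, with a repeat of the familiar one. Such concealment is sparsely documented, so let these checks decide.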